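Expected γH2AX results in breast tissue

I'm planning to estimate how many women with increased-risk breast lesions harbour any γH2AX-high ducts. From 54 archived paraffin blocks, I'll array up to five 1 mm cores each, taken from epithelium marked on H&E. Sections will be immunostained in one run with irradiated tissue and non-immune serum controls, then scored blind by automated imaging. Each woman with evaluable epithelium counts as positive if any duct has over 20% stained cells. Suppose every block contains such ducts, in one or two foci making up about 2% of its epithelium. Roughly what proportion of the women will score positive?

Under your assumption every woman is truly positive, so the result depends on how often a core lands on a focus. Five 1 mm cores cover only about 4 mm², and H&E guides you to epithelium without showing which ducts are γH2AX-high. If each core sampled a single independent point, it would have a 2% chance of a hit, and five would give 1 − 0.98⁵, or about 10%.

Cores have width, though, and clipping one qualifying duct is enough. As a rough illustration, if the epithelium-rich area is 100 mm² and the foci total 2 mm², allowing for edge hits raises the chance to about 5–7% per core, or 25–30% per woman. Lost cores, cores that lack epithelium at the level cut, and women with fewer than five will pull that down. To detect most women, you would need to core much of the epithelium in each block, or the positive ducts would have to be widely scattered, which one or two foci are not. Your staining controls and blind scoring cannot recover tissue that was never sampled.

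The misses could also distort comparisons between lesion types. Women with more surviving cores, or with small lesions that are sampled more completely, will score positive more often even when the true prevalence is identical.

I would expect roughly one woman in five to score positive, plausibly 10–30% or about 5–16 of the 54, against a true prevalence of 100%. The array would mostly measure your chance of hitting a focus. For an "any duct" endpoint, stain whole sections, ideally at two or three levels, and run the same automated scoring across all the epithelium, recording the area examined. With 54 blocks that is manageable. If you must use the array, report it as a lower bound and stain whole sections from a subset of core-negative women to estimate the miss rate.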